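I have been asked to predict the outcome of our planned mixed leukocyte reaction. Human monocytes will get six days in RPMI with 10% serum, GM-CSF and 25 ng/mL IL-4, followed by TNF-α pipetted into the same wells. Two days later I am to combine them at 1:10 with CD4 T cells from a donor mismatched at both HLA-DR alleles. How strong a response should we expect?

Too close a match between donors would flatten the response, but the typing excludes that.

What catches my eye is that we only ever add things during the dendritic cell culture. Nothing ends the differentiation phase. Cells told both to keep their present state and to leave it often get only partway.

The competing messages here are IL-4 and TNF-α, and for this pair the outcome is established: less CD86, HLA-DR and CCR7, and weaker chemotaxis. I should still expect a T cell response, but possibly a weaker one: at about 1:3, fewer cells are activated and IFN-γ and IL-2 fall to a half or a third, though the gap may be smaller at our 1:10. We could easily blame TNF-α for being feeble.

I'll recommend getting the IL-4 out before maturation. Dilution is unlikely to be enough when 1 ng/mL still depresses CCR7. On day six I'll pool floating and attached cells, spin them down, and give them three generous washes in cytokine-free RPMI. For the first run I'll add IL-4 back to one portion to see this donor's sensitivity. The rest will spend 48 hours in fresh serum-containing medium with only 1000 U/mL GM-CSF and 20 ng/mL TNF-α.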